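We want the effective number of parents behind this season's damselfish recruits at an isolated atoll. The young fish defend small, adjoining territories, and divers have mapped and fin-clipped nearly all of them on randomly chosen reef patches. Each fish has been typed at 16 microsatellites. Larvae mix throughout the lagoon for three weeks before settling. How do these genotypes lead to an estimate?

The usual approach counts siblings in the whole sample, which misleads when sampling overrepresents families whose young remain at home. With N equally contributing parents, half of each sex, two random offspring share a mother with probability 2/N, and likewise a father. These probabilities sum to Q = 4/N, giving an effective number of about 4/Q. Oversampled families inflate Q, prompting territory-scale thinning, which can itself depress estimates if extended farther. Here, larval mixing breaks up families before sampling, so the derivation holds. Run COLONY on all sampled recruits without thinning.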